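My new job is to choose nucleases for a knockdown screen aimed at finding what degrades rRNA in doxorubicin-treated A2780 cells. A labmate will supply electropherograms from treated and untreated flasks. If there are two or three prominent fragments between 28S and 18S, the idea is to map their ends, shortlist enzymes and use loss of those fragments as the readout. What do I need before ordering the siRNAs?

The whole screen depends on those fragments belonging to the drug response. A few sharp bands are just what Mycoplasma-infected A2780 cells give under doxorubicin, while clean cells give a smear. Mapping a fragment to human 28S wouldn't reassure me, because host origin says nothing about whether infection shaped the pattern.

So I'll ask for material from the flasks behind the traces and run a Mycoplasma PCR with positive and negative controls. The order can wait for that.

If it's positive, we'll redo the treatment in never-infected stock, or in antibiotic-cured cells with a negative retest. Both routes get rid of the discrete pattern, and I'll design around the diffuse degradation that remains. My readout would be all abnormal area, smear included, divided by the combined 28S and 18S areas and normalized to matched controls, at a dose leaving over 5 ng/µL of RNA.

If it's negative and the traces are diffuse, I'll use that same readout. I'll pay for end mapping only if verified clean cells show sharp bands that depend on treatment.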